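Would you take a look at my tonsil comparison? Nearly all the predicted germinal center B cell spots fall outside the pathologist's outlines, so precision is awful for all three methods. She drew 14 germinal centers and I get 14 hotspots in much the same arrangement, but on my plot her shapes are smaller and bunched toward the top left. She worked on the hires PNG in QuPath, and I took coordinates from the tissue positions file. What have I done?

You've almost certainly mixed two pixel scales. The tissue positions file gives coordinates in the full-resolution image, while her outlines are in pixels of the downsampled hires PNG. Both have their origin at the top left, so her shapes look shrunken toward that corner. Fourteen hotspots in the matching arrangement suggests the methods are doing fine.

Open scalefactors_json.json in that sample's spatial folder and find tissue_hires_scalef. Multiply pxl_col_in_fullres by it to get x, and pxl_row_in_fullres by it to get y. Your spots will then be in her coordinate system. Alternatively, divide her polygon coordinates by the same number, but only do one or the other. If you label spots by area of overlap, scale spot_diameter_fullres along with the spots. The factor can differ between sections, so read it for each.

Before rescoring, plot the scaled spots and her outlines over tissue_hires_image.png. The spots with in_tissue equal to 1 should cover the tissue, and her shapes should sit on the germinal centers. If the result is mirrored or appears rotated, check for swapped rows and columns, and remember that image y runs downward.

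If a size mismatch or offset remains, check that the QuPath export is in pixels (GeoJSON is, whereas measurement tables may use microns) and that her PNG is the uncropped one from the same Space Ranger run. Failing that, fit an affine transform using tissue landmarks visible in both images. Don't align on your hotspots, as that would bias the comparison.

Then relabel the spots, counting those whose centers fall inside an outline, and recompute precision and recall for all three methods. The deconvolution doesn't need rerunning, and she needn't redraw anything. Expect a few false positives around the rims, where spots straddle germinal center and mantle zone.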